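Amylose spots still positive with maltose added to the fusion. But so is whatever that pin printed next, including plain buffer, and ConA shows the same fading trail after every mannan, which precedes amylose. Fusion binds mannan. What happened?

Your pin almost certainly carried mannan into the next spots. The amylose spots are contaminated with it, and the fusion is binding that mannan through its lectin domain, which is why maltose doesn't clear them. Positive buffer spots and a fading ConA trail that follows print order are the giveaway. Polysaccharides can cling to pins through a standard wash, and multivalent lectins need very little to give a signal.

To confirm it, print amylose and buffer from fresh aliquots with a thoroughly cleaned pin, then mannan, then five or six buffer spots and amylose again. Probe replicate arrays with ConA and with the fusion, with and without 10 to 50 mM maltose. The first buffer spot should be dark and the trail should appear only after mannan. Clean amylose may well light up if your tag is MBP, especially without maltose, so include the tag alone.

For the reprint, use a new source plate, because the dirty pin has also dipped into the following wells and may have contaminated them. Clean the pins according to the manufacturer's instructions, replace the wash liquid, and check that the wash and drying stations work. Add wash cycles until the first buffer spot after mannan is negative with ConA. Print mannans last or with a dedicated pin, and try them five to ten times more dilute. Keeping a blank after each sticky sample will reveal any recurrence.

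If amylose printed ahead of any mannan still binds with maltose present, switch to maltotriose (10 mM during binding, 1 mM in washes), which binds MBP more tightly and can clear tag signal that maltose leaves. Failing that, try a different amylose lot and a tag-free lectin to separate contaminated stock from residual tag binding. If the trail survives extra washing, replace the pin, or spot the key samples by hand with fresh tips.

On the existing slides, the mannan result stands, but treat anything printed in its wake as unreadable rather than trying to subtract the trail. Sort your other hits by pin and print order too, since some may be the same artefact.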